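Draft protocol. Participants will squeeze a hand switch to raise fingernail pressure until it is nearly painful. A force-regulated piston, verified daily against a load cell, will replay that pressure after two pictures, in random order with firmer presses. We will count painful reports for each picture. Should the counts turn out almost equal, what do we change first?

Comments. Piston drift is the usual suspect, but force regulation and daily verification cover that. Consider instead the handover from participant to machine. People probably hurt less when they govern a stimulus, and interspersed pain may sensitize them. The replayed press could then hurt after both pictures, making successful learning look absent.

Self-set electrical thresholds can overshoot at test even with a lowered target and a shortened train, and fresh self-calibration doesn't fix them. Whether pressure behaves likewise needs checking before you change the pictures.

1. Pilot the full random sequence and average the proportion painful across pictures.
2. If it lies well above half, reduce the test force equally for both, and pilot again.
3. Confirm that the firmer presses remain painful.
4. Record chosen force and ratings in every block, and suspect overcorrection if both increase.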